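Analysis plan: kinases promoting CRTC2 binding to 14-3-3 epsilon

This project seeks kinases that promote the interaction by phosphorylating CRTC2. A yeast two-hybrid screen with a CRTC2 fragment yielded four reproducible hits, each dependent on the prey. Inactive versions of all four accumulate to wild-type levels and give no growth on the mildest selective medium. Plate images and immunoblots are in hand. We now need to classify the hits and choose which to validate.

Two-hybrid growth shows that bait and prey are close together, whether phosphorylation or a connecting protein brought them there. This complicates classification when a dead kinase still supports growth, because it may bridge the partners and hide a catalytic contribution. Such a hit would have to be retained as undetermined.

Here, every inactive kinase is expressed and none supports growth, even under the weakest selection. Bridging alone is therefore not driving the reporter, and the usual dead-mutant filter loses nothing. We will classify all four hits as requiring activity in yeast and take them into routine validation.

CRTC2 will be expressed in mammalian cells with each active kinase, its inactive version at a matched level, or vector. We will measure phosphoprotein stain per unit of immunoprecipitated CRTC2, along with the fraction of input retained on 14-3-3 resin. A kinase will proceed to reporter titrations if its active form increases both over both controls beyond replicate variation. Claims of direct phosphorylation will await work with purified proteins.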